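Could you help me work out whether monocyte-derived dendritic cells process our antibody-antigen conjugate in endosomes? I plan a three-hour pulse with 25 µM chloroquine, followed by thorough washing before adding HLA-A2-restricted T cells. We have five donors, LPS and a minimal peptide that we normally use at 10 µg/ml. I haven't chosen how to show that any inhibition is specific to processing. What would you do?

Most people would worry about chloroquine acting on the T cells, but your washes keep that exposure small.

I would think harder about using a generous stimulus to vouch for the cells. Once an output has levelled off, its supporting machinery can shrink unnoticed. Parasitologists meet this when a kinase that hinders defensive proteins from coating a parasite's vacuole seems inactive after strong interferon induction, possibly because its targets outnumber it. Weak induction reveals the effect.

Your usual peptide dose probably provides a similar surplus, satisfying the T cells despite fewer HLA-A2 molecules. The conjugate yields far less peptide, so reduced HLA-A2 could masquerade as blocked processing. Although the data are few, your chloroquine treatment can lower surface HLA-A2 on these cells and leave that control looking normal.

Measure HLA-A2 directly, therefore. Stain after every inhibitor, matching dose, time and activation state, and compare background-subtracted fluorescence with each donor's vehicle sample. Also titrate peptide down to the conjugate's response, which should sharpen the control but cannot replace staining. If HLA-A2 declines, chloroquine cannot settle your question.

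Build the argument on drugs that preserve HLA-A2 and viability. Start with 5 µM cathepsin S inhibitor, 0.25 µM epoxomicin and 10 µM MG132, each present from 30 minutes before the pulse to its end. Sensitivity to both of the latter supports cytosolic processing. Assign routes separately with and without 100 ng/ml LPS added with the conjugate, because TLR4 signalling can shift presentation to a proteasome-dependent route.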